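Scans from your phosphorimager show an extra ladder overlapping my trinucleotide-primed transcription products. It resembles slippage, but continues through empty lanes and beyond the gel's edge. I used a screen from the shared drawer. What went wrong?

Your screen almost certainly carried a latent image from someone else's gel. Slippage products would stay in the lanes you loaded, so a ladder that crosses empty lanes and runs past the gel's edge can't come from your reactions.

There are three possibilities, likeliest first:

- The screen wasn't fully erased. Scanning removes only part of the stored signal, and strong bands can survive a short erase. Give it 15 to 30 minutes on the light box, and repeat if it was heavily exposed.
- The screen or cassette is radioactively contaminated, perhaps from a wet or unwrapped gel. Light won't remove that. Survey both with a Geiger counter, and clean them following your radiation safety procedure, using the manufacturer's recommended cleaner on the screen.
- The screen picked up an image after erasing, because it was stored against another hot gel or blot. Check the drawer and cassette, then erase again.

To tell these apart, erase the screen and scan it straight away. A fainter copy of the ladder suggests it needs more erasing. Once it scans blank, leave it in the empty cassette for as long as your original exposure and rescan. If the pattern returns, suspect contamination, take the screen and cassette out of use, and tell whoever looks after them.

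Meanwhile, re-expose your gel on a different, freshly erased screen in a clean cassette. You shouldn't need to repeat the reactions, since 32P loses only about 5% of its activity per day. If the gel is wet, do this soon, or keep it wrapped and frozen to limit diffusion. Any ladder that remains only in your reaction lanes would then be worth investigating as slippage.

Quantify from the new scan, because overlapping ghost bands won't subtract reliably. In future, erase shared screens immediately before each exposure, and keep plastic wrap between the gel and screen.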